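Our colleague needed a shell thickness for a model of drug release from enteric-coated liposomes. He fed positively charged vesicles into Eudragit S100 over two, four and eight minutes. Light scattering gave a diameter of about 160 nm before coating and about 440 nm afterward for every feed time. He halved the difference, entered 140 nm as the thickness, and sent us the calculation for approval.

Diameters can match across slow feeds because every batch has aggregated similarly. Vesicles coated early become negative and probably attach to positive latecomers, so his 140 nm may mostly reflect clustering. Before modeling release, he should make replicates by injecting all the liposomes within seconds into briskly stirred excess S100, then compare size and polydispersity with slow-fed and uncoated samples. If aggregates survive, he should both reduce and raise the polymer concentration, since insufficient polymer causes clumping but more is not reliably better. Subtraction is justified only once electron microscopy shows separate vesicles.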